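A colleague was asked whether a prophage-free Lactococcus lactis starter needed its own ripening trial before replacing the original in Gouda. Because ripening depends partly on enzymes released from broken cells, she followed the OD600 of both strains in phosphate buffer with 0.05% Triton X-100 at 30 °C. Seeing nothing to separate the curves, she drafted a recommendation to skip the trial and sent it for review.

The recommendation is premature. Triton permeabilizes membranes, so starters that differ in a membrane-dependent way can clear alike in it. Repeating the run at 30 °C without detergent may not help, because both could lyse too weakly to tell apart. The key missing comparison is plain buffer at 37 °C.

She should harvest at least three independent cultures per starter near OD600 0.6, wash them, and adjust them to about 0.7 in 50 mM potassium phosphate, pH 7.0. Each should be divided between 30 °C and 37 °C plates, both carrying wells with and without 0.05% Triton. From blank-corrected readings every quarter hour, percentage lysis is 100 × (1 − later OD/first OD). She should compare starters within each condition against the scatter among cultures, then repeat on a second day.

A reproducible gap in warm, plain buffer would remove her argument for skipping the trial. It would not predict flavor, since this masking is known from one strain family and buffer behavior need not carry into cheese. Measuring enzyme release in a pilot batch would check that.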